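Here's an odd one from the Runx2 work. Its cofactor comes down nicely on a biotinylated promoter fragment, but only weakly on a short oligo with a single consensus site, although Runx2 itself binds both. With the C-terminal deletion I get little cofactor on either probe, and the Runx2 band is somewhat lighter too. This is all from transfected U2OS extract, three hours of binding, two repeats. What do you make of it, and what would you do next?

My best bet is that the cofactor needs Runx2 plus a second contact that only the promoter provides, such as another Runx2 molecule, a neighbouring transcription factor or flanking DNA. The deletion suggests that the C-terminus contributes, but the lighter Runx2 band could explain some of that loss.

First, quantify cofactor relative to captured Runx2 on unsaturated exposures of your existing blots. If the ratio holds steady with the deletion, you may simply have less bait. If it falls sharply, a recruitment defect is more likely. Check the inputs too, since weak Runx2 input points to expression, extraction or stability, while a normal one points to poorer DNA binding or degradation during binding. Correct for cofactor input as well, since each construct may change it.

Next, adjust the plasmid amounts to match captured Runx2, keep total DNA constant, and compare these probes at equal molar amounts:

- Use the intact promoter as your reference.
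- Mutate its Runx sites. Losing the cofactor would show that recruitment depends on them, while retaining it would suggest another route onto the DNA.
- Put the single consensus site in unrelated DNA of the same length. Rescue would mean the oligo was too short or too close to the bead.
- Try tandem sites. More cofactor per Runx2 would favour cooperative recruitment.

If only the native promoter works, mutate the motifs beside the Runx sites to find the second contact. If you're short of time, start with the first two probes and both constructs.

Include beads alone and empty-vector extract, since U2OS has endogenous Runx2. Keep poly(dI-dC) constant, starting around 25 to 50 µg/mL, because longer DNA attracts more nonspecific binding. Three hours at 4°C is reasonable, but a truncation can degrade even in cold extract, and ordinary cocktails inhibit the proteasome poorly. To see whether yours does, blot the whole reaction, beads included, at the start and end, with 20 µg/mL MG-132 or DMSO alone. If MG-132 protects it, add it to every extract and binding buffer before matching bait levels.

If the deletion still recruits poorly across three independent extracts, do a Benzonase-treated co-IP to test whether the association needs DNA. Should everything stay weak off the promoter, cofactor ChIP-qPCR with and without Runx2 knockdown is a good alternative.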